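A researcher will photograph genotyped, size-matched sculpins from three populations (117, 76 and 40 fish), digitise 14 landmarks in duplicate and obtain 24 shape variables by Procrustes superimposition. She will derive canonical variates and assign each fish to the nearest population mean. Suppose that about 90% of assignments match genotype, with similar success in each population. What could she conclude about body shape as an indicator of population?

The main question is how much of the 90% comes from scoring the same fish used to fit the axes. Canonical variates can exploit chance differences, and this becomes severe when the number of variables approaches the number of specimens. Here there are 233 fish for 24 variables, nearly ten per variable, and the covariance estimate is pooled across populations, with even the smallest contributing 40 fish. With duplicate digitisations averaged, the optimism should be roughly three to six percentage points. Overturning the conclusion would require a fall towards the one-third expected from guessing, or the one-half obtained by always choosing the largest population, which is far beyond that.

Unequal sample sizes could also flatter an overall score, but similar success in each population rules that out. Size matching likewise makes growth an unlikely explanation.

She can conclude that body shape differs substantially among these three populations and is a good, though imperfect, indicator of which one a fish belongs to. Leave-one-out cross-validation will give the figure to quote for new fish, probably in the mid to high eighties. The conclusion applies to these populations at the sizes sampled, and holds whether the shape differences are inherited or shaped by habitat.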